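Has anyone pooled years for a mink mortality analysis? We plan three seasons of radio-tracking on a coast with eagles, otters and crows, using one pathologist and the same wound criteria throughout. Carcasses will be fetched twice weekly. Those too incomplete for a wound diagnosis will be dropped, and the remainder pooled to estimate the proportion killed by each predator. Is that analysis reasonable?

Drifting standards are the obvious concern with pooling, but one pathologist using fixed criteria largely answers that. Look instead at your exclusion rule. Dropping unreadable cases distorts proportions whenever the thing being counted helps to make them unreadable. An eagle that kills a mink and then eats the wounded tissue removes its own kill from your dataset. I would suspect an underestimate for eagles in every year, and pooling won't cure it.

Keep those remains. An Arctic fox can be left with feathers between its jaws when the fatal wounds are gone, probably having bitten the eagle. Whether this helps in mink needs checking against deaths with independent evidence, such as tracks or images.

Open every mouth before handling the head, photograph any feathers and get them identified, because mink eat birds and crows shed feathers. Skin the neck and shoulders for bleeding talon wounds regardless of skull condition, and don't assign cut ribs to otters, as feeding eagles cut them too. Call a case probable when eagle feathers are inside the mouth and nothing implicates another killer. Then report pooled totals with and without those cases, alongside the number undetermined.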